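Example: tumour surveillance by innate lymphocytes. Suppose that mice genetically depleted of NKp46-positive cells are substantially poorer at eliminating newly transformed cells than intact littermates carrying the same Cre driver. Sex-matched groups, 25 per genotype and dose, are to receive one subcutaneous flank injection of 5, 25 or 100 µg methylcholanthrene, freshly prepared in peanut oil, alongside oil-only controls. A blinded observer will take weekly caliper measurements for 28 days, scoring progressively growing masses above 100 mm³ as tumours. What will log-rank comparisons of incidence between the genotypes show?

Weaker surveillance can show up only if tumours have time to develop. Methylcholanthrene sarcomas generally take roughly two to six months to become palpable, with longer waits at lower doses. Removing NKp46-positive cells may shorten that latency, but transformation and growth to 100 mm³ will still take well over 28 days, even at 100 µg. Early lumps will be oil depots or inflammation and should not grow progressively. Follow-up needs to extend to roughly 200–300 days.

As planned, essentially every mouse will be censored tumour-free. The log-rank comparisons will be undefined or uninformative at every dose, showing no genotype difference despite the real defect in surveillance.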